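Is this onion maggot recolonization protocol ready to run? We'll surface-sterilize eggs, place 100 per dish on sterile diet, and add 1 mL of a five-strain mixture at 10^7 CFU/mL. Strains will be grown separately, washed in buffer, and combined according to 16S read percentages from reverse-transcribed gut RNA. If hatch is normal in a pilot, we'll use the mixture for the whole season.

Your mixing step treats a percentage of molecules as a percentage of organisms. When some organisms are packed with the molecule and others have little, that overcounts the first group at the expense of the second. Bacteria differ in just this way in their rRNA content, so your recipe may contain too much of its leading strain, or even have the wrong leader.

Such a mixture can leave fewer maggots alive than sterile rearing does, while the same strains in DNA-based ratios support them well. Eggs can hatch normally either way, so your pilot could approve a harmful inoculum for a whole season.

I'd make two changes. First, take the percentages from a DNA survey of replicate gut pools, dividing each member's mean by the sum for the five. Mix those shares from suspensions of equal viable density. Second, since reports from different labs conflict, test the recipe in your colony by following the pilot through to larval survival and weight. Include natural-community and germ-free dishes. Survival below the germ-free level signals harm, and the first adjustment to try is less of the dominant strain.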